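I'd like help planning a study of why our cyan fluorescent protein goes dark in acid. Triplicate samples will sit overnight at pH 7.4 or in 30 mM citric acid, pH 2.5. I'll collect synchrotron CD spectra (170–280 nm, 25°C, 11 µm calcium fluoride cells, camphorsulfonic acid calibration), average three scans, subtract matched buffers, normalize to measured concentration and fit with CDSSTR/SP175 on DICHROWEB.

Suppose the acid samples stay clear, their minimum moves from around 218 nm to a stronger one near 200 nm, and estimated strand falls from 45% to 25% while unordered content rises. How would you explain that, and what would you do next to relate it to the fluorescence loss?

I read a minimum near 218 nm as the signature of the β-barrel, and a stronger one near 200 nm as that of a disordered chain. My first question is whether the fitting could be manufacturing the change, since algorithms divide strand and disorder differently and SP175 is built from folded proteins. That could plausibly move the estimates by five or even ten percentage points. However, erasing a twenty-point fall would take much more, and the shifted minimum is present before any fitting. The exact 25% is soft, but the direction is secure.

Could the acid samples be optically misleading? Citrate absorbs in the far UV, but 30 mM over 11 µm contributes little around 200 nm. Aggregation would tend to flatten the bands, whereas these samples are clear and the band grows. A concentration error would only rescale the spectrum.

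I would therefore explain the result as acid unfolding of much of the barrel. Protonating carboxylates breaks salt bridges and leaves a repulsive positive charge, and the released chromophore can then twist and lose its excitation as heat. The tryptophan-derived cyan chromophore has no phenolate to protonate, which makes a structural explanation especially reasonable. Still, one overnight endpoint cannot show that unfolding is what first extinguishes the fluorescence.

Next I would titrate from pH 7.4 to 2.5 in half-unit steps, measuring CD, fluorescence and chromophore absorbance on the same samples after equal incubation, then follow the signals after a rapid pH drop and after neutralization. If fluorescence and strand content fall together, with the double absorption peak becoming a single blue-shifted band, darkening is coupled to unfolding. If fluorescence falls earlier or at milder pH, local changes quench it first, and lifetimes and near-UV CD would help characterize that intermediate.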